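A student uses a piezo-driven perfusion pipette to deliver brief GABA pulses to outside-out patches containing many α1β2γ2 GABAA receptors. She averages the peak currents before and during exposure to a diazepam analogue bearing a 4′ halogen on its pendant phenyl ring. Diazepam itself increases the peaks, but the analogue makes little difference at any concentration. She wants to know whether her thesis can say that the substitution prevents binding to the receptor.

**1. What can she conclude from the unchanged peaks?**

She can conclude only that there is little net modulation. The analogue might fail to bind, bind silently, or enhance the current through the classical benzodiazepine site while reducing it through another. The 4′ halogen makes the last possibility especially worth testing. Fast perfusion still records the combined effect. Diazepam competition alone would not settle it, because inhibition at another site can resemble displacement of diazepam.

**2. Which experiment should come next?**

She should record complete curves, about 1–3000 nM, both with and without 3 µM flumazenil. Blocking the classical site leaves any separate inhibition unopposed. She should set GABA near EC10 for her pulse protocol, pre-apply the analogue and flumazenil, and verify that flumazenil eliminates diazepam's effect. Incomplete washout calls for patches from fresh cells. Each concentration yields two ratios:

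A = I(GABA + analogue) / I(GABA)

B = I(GABA + flumazenil + analogue) / I(GABA + flumazenil)

Excised patches often run down, so she should divide each ratio by its counterpart from time-matched vehicle controls. She needs at least four independent experiments. Inhibition counts when it depends on concentration and its plateau has a confidence interval excluding 1.

**3. How should she read the curves?**

The main thing to look for is B sinking below 1 while A remains level. That means no net modulation alone, with inhibition unmasked by flumazenil, consistent with opposing actions. It would contradict her claim that the analogue cannot interact with the receptor. Two level curves would mean no detectable modulation under these conditions, and diazepam competition could then test for silent binding.

Cancellation remains an inference with little evidence behind it, and the inhibitory site is unknown. She could check it using receptors without a functional benzodiazepine site, which the analogue should inhibit by itself.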